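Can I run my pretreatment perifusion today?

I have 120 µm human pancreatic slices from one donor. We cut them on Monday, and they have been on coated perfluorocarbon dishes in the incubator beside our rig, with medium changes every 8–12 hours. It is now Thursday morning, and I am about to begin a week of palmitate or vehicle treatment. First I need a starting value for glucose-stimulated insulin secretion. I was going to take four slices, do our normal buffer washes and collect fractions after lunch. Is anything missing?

Go ahead and perifuse today, with your normal preparation. Shake the slices for 60–90 minutes at 37 °C in Krebs buffer containing 3 mM glucose, load the chamber, and flush at 100 µL/min for 90 minutes. Then collect every minute through 3 mM glucose, 16.7 mM glucose, low glucose again and 30 mM KCl.

Timing becomes a concern when slices have just been cut or have just come out of a shipping box. Their glucose response can be temporarily depressed, and washing alone does not seem to bring it back, so those slices should get about a day in well-oxygenated culture. Yours were cut three days ago and have sat on gas-permeable dishes next to the rig ever since. They have already had that recovery, and waiting until Friday would only add a day of culture.

Divide the insulin in each fraction by the mean basal value, and use the area under that curve as your pretreatment reference. As always, look for a steady baseline and clear responses to both stimuli, and check the absolute insulin values for leakage.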